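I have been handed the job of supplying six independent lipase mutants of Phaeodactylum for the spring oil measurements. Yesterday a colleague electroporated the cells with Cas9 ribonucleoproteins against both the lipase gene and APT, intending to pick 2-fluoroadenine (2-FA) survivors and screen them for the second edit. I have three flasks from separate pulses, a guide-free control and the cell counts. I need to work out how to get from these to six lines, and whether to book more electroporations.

Most people would first pour agar containing only 2-FA and screen whatever grew. That would cost me a substantial share of my APT knockouts, and since only some will carry the lipase edit, I need plenty. The important decision is to put adenine in the selection plates.

It feels wrong. The knockouts lack the enzyme that salvages adenine, they make their own purines, and the dose harms wild-type cells. Even so, it improves recovery of newly edited cells while the drug still removes unedited ones. Nobody knows the mechanism.

I will leave the flasks unselected until tomorrow, giving leftover APT protein two days to decline. Meanwhile I will pour half-salinity L1 agar with 10 µM 2-FA (1.53 mg/L) and 5 mg/L adenine free base (37 µM). The wait and the dose are working values that may not be optimal.

I will plate everything, at several densities, because I don't yet know which gives separate colonies without background. Direct evidence for the size of the benefit is thin, so I will divide one flask equally between 2-FA plates with and without adenine. The guide-free cells go on both kinds, where nothing should grow. Small samples on plain agar will tell me about viability. The parent culture stays free of adenine. We delivered no episome, but if a repeat needs separate antibiotic plates without 2-FA, I will drop adenine to 1 µg/ml on those, since many transformants keep APT.

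After at least two weeks, I will restreak and genotype both alleles of both genes. For each medium, yield is colonies multiplied by the fraction confirmed as edited, divided by cells plated. Resistance says nothing certain about the lipase, so six divided by the fraction with both lipase alleles disrupted estimates how many colonies I need. If the supplemented plates cannot supply that many, with distinct edits, I will book more pulses.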